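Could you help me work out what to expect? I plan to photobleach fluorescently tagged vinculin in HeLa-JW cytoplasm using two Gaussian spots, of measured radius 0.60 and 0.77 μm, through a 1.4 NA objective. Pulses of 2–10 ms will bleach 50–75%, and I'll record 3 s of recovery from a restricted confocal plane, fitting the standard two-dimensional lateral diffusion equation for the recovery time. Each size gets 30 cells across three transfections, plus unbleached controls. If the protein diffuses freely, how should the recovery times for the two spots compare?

Let's start with what the equation was built for: proteins in a flat membrane. It assumes that nothing arrives from above or below, and that bleaching ends before molecules move far. Does cytoplasm offer us either property?

Vinculin certainly moves in three dimensions, but axial motion only drives recovery if we create an axial gradient. Our spots are much wider than the diffraction limit of this objective, so the beams diverge gently. Taking the Rayleigh range as πnw²/λ, we get roughly 3 and 5 μm on either side of focus. Spread HeLa cytoplasm away from the nucleus is roughly 1–3 μm thick, so we bleach nearly a column through it, and the confocal plane samples that column. Molecules arriving vertically are about as bleached as those they replace. We would need cytoplasm several times thicker for this to matter much, and even then the absolute diffusion coefficient would suffer more than the ratio.

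Next comes timing. With τ = w²/4D and a rough D of 3–10 μm²/s for a protein this large, we expect 9–30 ms for the small spot and 15–50 ms for the large one. A 2 ms pulse is reasonably brief against these. A 10 ms pulse at the fast end would broaden the bleached region and pull the ratio down somewhat, so we should favour the short end of your range and match bleach depths. Three seconds comfortably captures the plateau.

So we expect recovery time to scale with spot area: (0.77/0.60)² is about 1.65. The larger spot should recover about 1.6–1.7 times more slowly, with both giving essentially the same D, whereas recovery limited by binding exchange would give a ratio near 1. In spread cytoplasm away from adhesions, the two-dimensional fit is appropriate.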